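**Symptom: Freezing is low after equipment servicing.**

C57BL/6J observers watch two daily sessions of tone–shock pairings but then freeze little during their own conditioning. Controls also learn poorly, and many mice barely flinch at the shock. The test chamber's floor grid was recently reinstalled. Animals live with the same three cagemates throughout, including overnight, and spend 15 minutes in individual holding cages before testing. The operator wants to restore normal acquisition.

**Action:** Housing is a suspect when observers of this strain have lived alone from the day before observation, which can blunt their later conditioning. These animals remain with familiar cagemates, and the 15-minute hold is a normal part of the procedure, so proceed with routine equipment checks.

Weak flinching points to poor shock delivery. With the stimulator off, reseat the grid connector and clean and dry the bars. Then measure the current across the empty grid according to the manufacturer's instructions. Correct any fault and resume with the same housing.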